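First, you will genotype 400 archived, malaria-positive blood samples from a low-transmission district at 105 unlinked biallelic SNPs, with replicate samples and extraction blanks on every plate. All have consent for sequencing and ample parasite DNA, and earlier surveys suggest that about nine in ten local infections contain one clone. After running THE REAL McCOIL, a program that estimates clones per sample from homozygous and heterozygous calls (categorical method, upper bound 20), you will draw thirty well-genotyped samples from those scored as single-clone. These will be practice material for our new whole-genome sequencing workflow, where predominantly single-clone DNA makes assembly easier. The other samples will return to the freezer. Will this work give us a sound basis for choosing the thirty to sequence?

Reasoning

A sample could look single-clone while holding two strains if those strains happened to match at the typed sites. For unrelated parasites, even a modest one-in-five chance of differing at each SNP gives about twenty-one differences across 105 loci, so a balanced mixture should be obvious. Low transmission can make parasites closely related, but siblings sharing half their genomes would still differ at around ten. Nearly identical clones might slip through, though they would also present few conflicting sequences to an assembler.

A scarce second clone could be missed too, because its alleles might never reach the threshold for a heterozygous call. Ample DNA reduces random dropout, so the clones most likely to escape are those making up a small fraction of the sample. Such a sample is still predominantly single-clone, which is all this practice run requires.

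The opposite error would come from contamination or noisy calls making a pure sample appear mixed. Blanks and replicates on every plate should reveal that on any serious scale, and an occasional false exclusion costs almost nothing. If nine in ten infections are single-clone, there should be about 360 candidates. Even losing half to poor calls or misclassification would leave six times the number needed.

I also wonder whether the program could be misled by having to estimate allele frequencies and clone numbers together. That is hardest when most infections are complex and many calls are heterozygous. Here, hundreds of single-clone samples should show the frequencies almost directly, and the upper bound of twenty is far above any likely count. Some imprecision among the mixed samples would have no consequence, since they return to the freezer and nobody is using them to estimate transmission.

Yes, I am confident that this gives a sound basis for choosing the thirty. The errors most likely to remain would either discard a usable sample or admit one that is still good practice material, so the work should go ahead as planned.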